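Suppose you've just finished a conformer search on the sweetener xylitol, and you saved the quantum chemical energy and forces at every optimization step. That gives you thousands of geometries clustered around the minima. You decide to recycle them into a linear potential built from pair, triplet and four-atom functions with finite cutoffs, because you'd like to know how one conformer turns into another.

Pin your one-body terms to the energies of isolated atoms. Calculate each element in its ground spin state with your existing settings, subtract the atomic sum from each energy, and fit what's left, plus forces, with no centering or intercept.

Why not just remove the average? Your test error might even improve a little. But you'd be saying that scattered atoms are as stable as xylitol, and between your minima, a rotation that should climb can plunge instead. No bond has to break. This hasn't been widely tested, so recompute one path quantum mechanically.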